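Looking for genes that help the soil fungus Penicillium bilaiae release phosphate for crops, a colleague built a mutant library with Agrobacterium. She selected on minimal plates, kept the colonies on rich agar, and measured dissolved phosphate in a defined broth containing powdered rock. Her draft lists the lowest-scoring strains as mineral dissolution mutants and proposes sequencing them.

The draft follows custom in trusting minimal selection to remove auxotrophs, yet they can survive it, possibly fed by neighboring hyphae and bacteria. Because a strain that cannot grow dissolves little rock, even rare survivors would accumulate among these hits. She should prepare bacteria-free, single-spore isolates and compare equal, washed inocula with the parent on separate rich and minimal plates. Strains failing only on minimal agar need supplementation tests, using pools and then individual nutrients. Wherever biomass and phosphate release recover together, she should reclassify the mutant as nutritional.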